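## Guanidine inhibits yeast growth at room temperature

Guanidine hydrochloride (GdnHCl) is routinely used to inhibit Hsp104 and cure prions in budding yeast, and the customary 3 mM is often assumed harmless at any growth temperature. It barely affects growth at 30°C, but at about 22°C it inhibits wild-type colony growth on rich agar and can prevent it altogether. Inhibition is stronger in spotted dilutions than in streaks, judging from an unquantified comparison.

Poor growth on GdnHCl at room temperature is therefore unsafe evidence of a mutant defect or a need for Hsp104.

## What to do

Use 3 mM GdnHCl at 30°C, where wild-type growth is nearly normal, whenever your strain and question allow. Prepare YPD agar with and without the drug, using a stock dissolved in water. Spot serial dilutions of wild type and test strains on both, incubate together, and compare each strain with its drug-free control.

For work that must stay cool, first spot dilutions of one wild-type culture on a single batch of 0 and 3 mM plates, at both your working temperature and 30°C. Inhibition only on the cooler drug plate indicates cold toxicity, inhibition at both temperatures calls for checking the stock and strain, and no inhibition means you can keep 3 mM.

With cold toxicity, the first thing to try is a series of 0, 0.5, 1, 2 and 3 mM at your actual temperature and plating density. Choose the highest dose giving near-normal wild-type growth and confirm that it still has the intended effect, since a dose both tolerated and effective may not exist. Test Hsp104 dependence genetically, with a deletion or dominant-negative allele.

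## Why it happens

Hsp104 is dispensable for normal growth, and poor uptake of auxotrophic nutrients does not explain the toxicity. One possible cause is inhibition of ergosterol synthesis, though cold cells might instead accumulate more drug. Working at 30°C helps whichever cause is right.

## Where it applies

The toxicity occurs in both auxotrophic (BY4741) and prototrophic laboratory *Saccharomyces cerevisiae* on rich agar. Wild type tolerates the same dose at 37°C, where it improves growth of a few temperature-sensitive mutants and inhibits some others. Cold toxicity is untested at 25°C, well below 22°C, in liquid or synthetic media, and in wild isolates, so treat tolerance there as unknown.

By default, use 3 mM GdnHCl at 30°C, with wild-type and drug-free controls alongside.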